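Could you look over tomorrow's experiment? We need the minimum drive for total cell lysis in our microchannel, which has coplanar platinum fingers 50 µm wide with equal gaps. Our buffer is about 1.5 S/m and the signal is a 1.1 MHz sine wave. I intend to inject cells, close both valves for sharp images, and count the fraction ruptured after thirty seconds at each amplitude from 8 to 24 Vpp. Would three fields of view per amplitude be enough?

Leave the valves open and pump throughout. In still, salty buffer, negative dielectrophoresis parks cells over the finger centres, where they withstand voltages that would destroy them if they were crossing the edges. Extra images won't remove that bias.

Start at 1–2 mm/s and 24 Vpp. Wait several transit times, then check that cells keep arriving while none exit or accumulate. Reduce by about 1 V per run until some get through, and record the last setting that cleared them. Repeat for each speed you need, keeping runs short and the outlet well below 50 °C.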